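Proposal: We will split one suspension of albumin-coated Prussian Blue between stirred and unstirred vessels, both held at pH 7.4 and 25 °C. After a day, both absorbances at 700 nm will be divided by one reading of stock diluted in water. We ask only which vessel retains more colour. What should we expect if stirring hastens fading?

Review: A loss measured across two media can include more than decay. Indeed, these particles' band reversibly blue-shifts and falls about 20% within seconds of leaving water for pH 7.4. That is why a claim about percent intact requires an immediate reference in buffer.

To spoil a ranking, though, the step would have to differ between vessels. Yours contain the same suspension at the same pH, and dividing both readings by one number cannot change their order.

If stirring hastens fading, expect the stirred vessel to give the lower value. Run the comparison as written, and report which retains more colour.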